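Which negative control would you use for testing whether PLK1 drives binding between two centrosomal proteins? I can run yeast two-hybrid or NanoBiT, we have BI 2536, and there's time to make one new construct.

I'd make kinase-dead PLK1, K82R, in the same vector as your wild type, and compare the two as the third protein in the yeast two-hybrid. It keeps the polo-box domain, so binding with wild type alone points to phosphorylation rather than PLK1 bridging the pair. If your active version carries T210D, keep that in the control.

Include empty vector, test each partner with active PLK1 against the opposite empty plasmid, and check equal PLK1 expression by blot. Spot on medium selecting only for plasmids too, since PLK1 can slow growth.

Save BI 2536 for NanoBiT confirmation, where endogenous PLK1 could mask the mutant's effect. Use 100 nM for one to two hours against DMSO, with both samples already arrested in nocodazole, because the inhibitor itself causes mitotic arrest. Run this even if K82R still gives growth, since bridging alone could drive the yeast reporter and hide a contribution from phosphorylation.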